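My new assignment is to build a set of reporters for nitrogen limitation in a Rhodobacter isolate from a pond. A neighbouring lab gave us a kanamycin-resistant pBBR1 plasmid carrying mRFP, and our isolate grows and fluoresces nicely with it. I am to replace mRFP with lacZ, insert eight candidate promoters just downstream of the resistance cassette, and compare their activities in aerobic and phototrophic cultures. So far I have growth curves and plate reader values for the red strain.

The only evidence for this vector comes from a cargo I am about to remove. In Rhodopseudomonas palustris CGA009, that same swap under kanamycin can leave less than one plasmid per chromosome while cultures keep growing and making enzyme. Gentamicin at 300 µg/mL is the default there, but that guidance comes from one strain and little replication. My isolate needs its own comparison, including its own doses.

1. I will expose wild type to kanamycin and gentamicin separately under my assay conditions and note when growth stops. Then I will plate without antibiotic and watch for ten days. I want fast arrest with no recovery.

2. I will put a terminator such as rrnC between marker and test promoter, or reverse the cassette. Otherwise, transcription running out of the marker could supply most of my signal.

3. I will build one real pBBR1-lacZ fusion with each marker before making all eight. This matters most, since an easy stand-in can conceal the failure.

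4. I will extract total DNA at mid-exponential phase and run qPCR for the marker and a chromosomal gene confirmed to be single-copy in this isolate. Standard curves must show 90–110% efficiency. Copy number is marker copies divided by chromosomal gene copies, and a value under one fails.

5. I will compare independent transformants and revived stocks. For any fluorescent version, I will also count dark cells by flow cytometry, though that cannot vouch for lacZ.

6. I will repeat the checks phototrophically, where copy number may be quite different. Enzyme activity or RT-qPCR will be the readout there, because mRFP needs oxygen to mature.

If maintenance is poor, I will change marker before adding more drug, which may only slow growth. Integration is my fallback, with segregation checked in both growth modes. If kanamycin passes everything, I can keep it.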